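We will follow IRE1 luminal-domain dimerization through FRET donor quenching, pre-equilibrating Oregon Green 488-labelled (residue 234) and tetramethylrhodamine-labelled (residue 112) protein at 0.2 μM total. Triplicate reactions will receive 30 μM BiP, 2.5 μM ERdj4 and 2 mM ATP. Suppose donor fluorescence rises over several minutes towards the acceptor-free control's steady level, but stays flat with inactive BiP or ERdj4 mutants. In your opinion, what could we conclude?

If your interpretation turned out wrong despite these controls, the likeliest weak step would be equating donor brightness with separation of the IRE1 subunits, so it is worth asking what else could produce the rise.

Absorption of light by the acceptor is too small. At no more than 0.2 μM, tetramethylrhodamine has an absorbance of roughly 0.02 per centimetre at its peak, and less at the donor wavelengths. It also stays in the solution throughout, so chaperone activity would not remove that attenuation. Direct dye association is similarly unconvincing, because these dyes barely stack at submicromolar concentrations unless the protein holds them together. Contact quenching within a dimer would still report dimerization, and nonspecific effects of 30 μM protein should also appear with the inactive mutants.

The possibility those mutants cannot exclude is that active BiP loading changes the donor's environment or distorts a dimer that remains intact. However, a local brightening would have no particular reason to approach the acceptor-free level, and distortion would need to move the dyes almost out of transfer range. Dissociation explains that endpoint more simply. Giving the donor-only sample the same chaperone mixture checks the first possibility, while excess unlabelled IRE1 should independently relieve quenching through subunit exchange.

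You could reasonably conclude that BiP and ERdj4, in the presence of ATP, shift the luminal domain from dimers towards monomers, and that this needs both proteins to be functional. This supports ERdj4-directed BiP action as a way of repressing IRE1. The traces alone would not distinguish active disruption of dimers from capture of spontaneously released monomers, or establish how much this contributes in cells.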